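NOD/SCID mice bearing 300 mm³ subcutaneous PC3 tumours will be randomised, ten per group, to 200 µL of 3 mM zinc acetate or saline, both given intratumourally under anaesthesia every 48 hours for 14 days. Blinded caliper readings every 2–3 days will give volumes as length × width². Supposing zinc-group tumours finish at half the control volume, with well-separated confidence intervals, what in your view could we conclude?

I'll begin with the handling, because 200 µL is a lot to put into a 300 mm³ tumour. Pressure, leakage, needle tracks and repeated anaesthesia could all affect growth or apparent size. Both groups get them on the same schedule, though, so they cannot by themselves create a twofold difference. They might help zinc penetrate, but that is part of the treatment being tested.

Next I consider what comes with the zinc. Acetate is 6 mM, only 1.2 µmol per dose, and is readily metabolised. The solution is at most mildly acidic and weakly buffered, so I can't see either feature halving tumour volume. Dissolving the salt in plain water would make it hypotonic, but a saline control ordinarily implies a saline vehicle, and nothing here suggests otherwise. Zinc itself, even after some binding to protein and phosphate, arrives at a concentration quite capable of harming cells.

Then I check the calipers. Length × width² gives about twice the usual ellipsoid volume, but that constant cancels between groups. Retained fluid would have to differ by hundreds of cubic millimetres to explain the gap, which is unlikely when saline is absorbed within hours.

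I would conclude that repeated intratumoural zinc acetate restrained PC3 xenograft growth, leaving tumours about half the size of saline-injected controls at 14 days. That is a sound finding of local efficacy in this model, while the mechanism, selectivity for tumour cells and effectiveness by other routes remain separate questions.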